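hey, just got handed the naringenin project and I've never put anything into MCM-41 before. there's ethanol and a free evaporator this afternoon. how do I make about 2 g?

I'd load it by solvent evaporation at 20% w/w, which is 0.40 g naringenin and 1.60 g MCM-41. Check that the silica is calcined (template removed), then dry it at 120 °C for one to two hours and cool it in a desiccator. Weigh it in a hood, as it's very dusty.

Dissolve the drug in about 40 mL of absolute ethanol in a 250 mL flask, warming gently until clear. Add the silica and stir for an hour, stoppered and covered in foil. Boil off the ethanol at atmospheric pressure (78 °C, bath near 90 °C), vented and rotating at about 50 rpm. Apply vacuum only once no liquid is visible, since it cools the solution and drug can crystallise before entering the pores. Use a bump trap and vent slowly, because the dry powder flies.

Dry overnight under vacuum at 40 °C, sieve gently and store in a desiccator, away from light. Keep any crust on the flask wall separate, since it's often crystalline drug. Expect to lose a little, so scale up by 15% if you need the full 2 g.

Success is no drug peaks by XRD and no DSC melt near 250 °C, compared with a 20% physical mixture. Confirm the content by extracting into ethanol and reading the UV near 290 nm. The benefit of boiling is uncertain for naringenin in MCM-41, so when you can, compare release with a batch evaporated at 40 °C under vacuum.

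If crystals show, drop to 15%, or try incipient wetness, adding concentrated solution in small portions and drying between them. It's slower but leaves less drug outside the pores.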